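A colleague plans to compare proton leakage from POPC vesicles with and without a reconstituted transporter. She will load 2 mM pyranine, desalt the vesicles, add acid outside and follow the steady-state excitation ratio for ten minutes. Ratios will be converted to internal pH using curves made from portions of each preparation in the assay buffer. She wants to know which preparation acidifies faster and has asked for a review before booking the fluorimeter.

The plan is sound. Trapped pyranine needs extra care when a result depends on its excited-state kinetics. In POPC vesicles at this loading, in succinate and magnesium buffers, its apparent proton-transfer rate is about half the value in water. A picosecond decay analysis would therefore need a rate measured in filtered vesicles.

Her readout, however, is a steady-state ratio calibrated in the same vesicles and buffer. The calibration already includes the dye's behavior in that environment, and no excited-state rate enters the calculation. Following pH over several minutes does not change this. She can use the ordinary procedure.

1. Load both preparations identically and desalt after reconstitution, so that the signal comes from inside the vesicles.
2. Set aside calibration portions from each preparation. Bring them to known pH values in the assay buffer, using a suitable ionophore to equalize internal and external pH. Nigericin works when potassium is matched across the membrane.
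3. Record emission near 510 nm with excitation near 450 and 405 nm. Subtract the blanks and plot the ratio against pH, covering the range expected in the assay.
4. With fresh, ionophore-free portions, record a stable starting ratio, apply the same external pH step and follow the signal for ten minutes. Keep the temperature and optical settings used for calibration.
5. Convert each trace to pH with its own preparation's curve.
6. Compare the initial slopes of pH against time, repeating with independent preparations to estimate the variation.

Scaling these pH values or slopes by a factor of two would introduce an error, and a lifetime measurement is unnecessary for her question. She should book the fluorimeter and run the assay as planned, with no rate correction.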